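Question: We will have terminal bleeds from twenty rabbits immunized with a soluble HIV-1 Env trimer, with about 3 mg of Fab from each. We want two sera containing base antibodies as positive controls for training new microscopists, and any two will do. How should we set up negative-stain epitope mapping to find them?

Best answer: You are choosing a probe for a mixture, and any one probe may display only some of the binders, probably favouring the dominant ones. With Env, the immunogen can miss antibodies, especially at conserved gp41 sites, that appear on a related trimer. Anyone comparing groups or calling a site untargeted needs the combined maps from both.

That error matters only if you rely on a negative. You will act on positives, and overlooking antibodies in one rabbit cannot undo those you see in another.

So use the immunogen alone. Incubate 15 µg with 0.5–1 mg Fab overnight, purify by size exclusion and image. Stop once two sera show clear base binding.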